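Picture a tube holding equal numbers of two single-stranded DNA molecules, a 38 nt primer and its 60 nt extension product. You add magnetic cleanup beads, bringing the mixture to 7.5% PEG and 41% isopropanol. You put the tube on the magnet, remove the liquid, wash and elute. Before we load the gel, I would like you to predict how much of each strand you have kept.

Many of you will guess half the primer, given all that alcohol. Expect nearer a tenth or so, alongside roughly four-fifths of the product. Shorter strands need considerably more isopropanol to bind. Half recovery takes just under 40% for this product, but nearly 48% for this primer.

So estimate each length separately. To separate strands about 20 nt apart, work between their halfway points, as we just did. To keep both, go to at least 51%, holding PEG constant. These curves are steep, so check your own mixture on a gel.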